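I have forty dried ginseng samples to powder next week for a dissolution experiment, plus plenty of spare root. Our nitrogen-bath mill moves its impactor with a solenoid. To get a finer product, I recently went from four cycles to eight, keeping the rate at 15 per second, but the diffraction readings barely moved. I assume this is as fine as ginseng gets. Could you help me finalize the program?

Your plateau was reached at 15 per second, so it may reflect the setting more than the ginseng. With a solenoid drive, slowing down can roughly halve particle size where added cycles achieve nothing.

Put matched loads of spare root through four 3-minute cycles at rates of 8, 10, 12 and 15. Keep the rate with the smallest surface-weighted diameter, and afterward find the briefest run that gives its full benefit. The optimum is not well established across materials, so mill fresh loads at that rate and the adjacent ones before committing your samples.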